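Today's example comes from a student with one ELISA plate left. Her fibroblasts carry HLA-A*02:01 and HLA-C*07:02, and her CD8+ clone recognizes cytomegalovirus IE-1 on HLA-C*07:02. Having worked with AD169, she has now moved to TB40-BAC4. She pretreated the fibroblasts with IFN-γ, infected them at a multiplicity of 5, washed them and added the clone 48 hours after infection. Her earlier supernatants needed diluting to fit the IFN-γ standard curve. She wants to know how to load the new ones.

A hasty forecast of background would have her load everything undiluted and risk saturating her last plate.

That forecast belongs to a different experiment. When HLA-A*02:01-restricted pp65-specific T cells first meet TB40-BAC4-infected fibroblasts at 48 hours, recognition can vanish, despite IFN-γ pretreatment and the absence of US2, US3 and US6. The remaining immunoevasin, US11, appears sufficient once AD169's unusually generous pp65 supply is gone. Other designs, including continuous co-culture with engineered T cells, can still give pp65 responses.

Now look at her clone. It sees IE-1 on HLA-C*07:02, which largely resists both US2 and US11. The fibroblasts also carry HLA-A*02:01, but this clone does not use it. She can proceed as usual.

First, she confirms the typing, because HLA-C*07:01 will not substitute and other HLA-C allotypes need not be resistant.

Second, she keeps her target preparation for any repeats. Giving 300 U/mL IFN-γ for 72 hours before infection strengthens this response, and washing keeps the added cytokine out of the ELISA.

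Third, she includes supernatants from the clone cultured with uninfected, peptide-loaded and AD169-infected fibroblasts of the same line.

Fourth, she runs her normal dilution series, takes the readings within the standard curve and multiplies by the dilution factor.

Fifth, she calculates (infected − uninfected) / (peptide-loaded − uninfected) for each strain. This expresses recognition of infected cells as a fraction of the peptide response.

Finally, if only the peptide wells respond, she stains parallel targets for IE-1 to see whether the infection took.

Laboratories have had mixed results with these strain effects, so check your own system by keeping an undiluted well at the top of each series. She has good reason to expect a signal, and she should dilute accordingly.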